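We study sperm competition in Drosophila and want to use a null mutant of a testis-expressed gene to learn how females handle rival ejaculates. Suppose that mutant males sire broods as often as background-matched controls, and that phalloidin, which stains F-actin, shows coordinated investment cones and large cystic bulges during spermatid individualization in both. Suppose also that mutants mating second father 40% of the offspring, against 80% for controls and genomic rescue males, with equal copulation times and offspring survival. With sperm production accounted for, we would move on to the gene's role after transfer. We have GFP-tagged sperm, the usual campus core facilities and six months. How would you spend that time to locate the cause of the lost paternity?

A fall from 80% to 40% is large, so let's ask what could still explain it. Genetic background is unlikely given the rescue. Equal offspring survival removes differential death, and equal copulation times argue against interrupted mating, though they don't tell us what was delivered.

That leaves the premise that production is accounted for. Siring a brood is a test for sterility, and males normally transfer far more sperm than females store. A male with a fraction of the usual good sperm could pass it and still lose badly to a rival.

Does phalloidin close that gap? It catches mutants whose cones fail to assemble or scatter as they travel. Coordinated cones and large bulges show that the machinery moves and collects cytoplasm. But the job of individualization is to wrap each of 64 spermatids in its own membrane, and an actin stain doesn't show membranes. Normal-looking cones could leave behind tails that share a membrane, retain cytoplasm or carry damaged mitochondrial derivatives. Such sperm might never reach the seminal vesicle, or might be transferred and store poorly, which would look just like a role in female handling. GFP counts would catch the first case but could mislead you about the second.

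I'm confident production remains untested, although a defect there is only a possibility. I'd therefore give the first two months to the finished sperm. Have the electron microscopy core cut testis cross-sections from mutant, control and rescue males, and score mature cysts blind for individually wrapped, structurally normal tails, treating males as the replicates. Meanwhile, count GFP sperm in females frozen immediately after the second mating, before ejection, using unlabelled first males.

If structure or delivery is abnormal, spend the remaining four months tracing that defect and testing whether controls depleted by prior matings to similar sperm numbers lose comparable paternity. If both are normal, spend them following storage, displacement and ejection in the female. Either way, start with the testis sections and transfer counts, because they determine whether this mutant can teach you about females at all.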